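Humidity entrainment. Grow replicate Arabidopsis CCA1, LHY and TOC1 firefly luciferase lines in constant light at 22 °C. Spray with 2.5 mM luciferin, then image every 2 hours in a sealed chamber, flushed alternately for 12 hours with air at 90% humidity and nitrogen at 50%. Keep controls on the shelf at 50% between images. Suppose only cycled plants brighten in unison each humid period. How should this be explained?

I'm tempted to read synchronous brightening as entrainment, but what does this reporter assume? Luciferase clock imaging was developed on seedlings in ordinary air, where oxygen and ATP are plentiful enough for light to track enzyme abundance. These plants lack that condition for half of each cycle, because the drier gas is nitrogen.

Firefly luciferase consumes oxygen directly, and anoxia also depletes ATP. Could photosynthesis compensate? It might supply a little oxygen, but pure nitrogen also removes carbon dioxide, and flushing carries oxygen away. I would expect severe dimming, followed by a rebound within minutes of air returning. Shelf controls never lose oxygen, so they would show neither.

The unison is another clue. CCA1 and LHY peak near dawn and TOC1 near dusk, so an entrained clock should keep them roughly half a cycle apart. Repeated anoxia might also disturb the clock, but that would not demonstrate a humidity response.

I would explain the brightening as reoxygenation of the luciferase reaction, which provides no evidence of humidity entrainment. I would repeat with air at both humidities, identically housed controls and a constitutive luciferase line, then look for rhythms that persist in constant conditions with a phase set by the earlier humidity cycle.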